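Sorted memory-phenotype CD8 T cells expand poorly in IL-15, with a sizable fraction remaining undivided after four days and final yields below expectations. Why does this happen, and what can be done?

My best bet is too little IL-15 signal, combined with an early readout. IL-15 drives slow, uneven division, so some undivided cells at day four are normal. I'd consider these causes in order:

1. The dose is too low. Around 5 to 10 ng/ml mainly supports survival. Use 50 to 100 ng/ml from a fresh aliquot, replenish every two days, and read at day six or seven.
2. The sort includes poor responders. CD44 high cells vary in CD122, so select CD122 high, CD62L positive cells.
3. The sort antibody blocks the receptor. In mice, the CD122 clone TM-β1 inhibits IL-15 responses, so use 5H4.
4. The cells are sparse or stressed. Collect into serum and plate 50,000 to 100,000 per round-bottom well, with 50 µM 2-mercaptoethanol for mouse cells.

To tell these apart, run dye-labeled cells at 10, 50 and 100 ng/ml beside bead-enriched, unsorted CD8s, gating on memory cells at readout. Rescue with more cytokine points to dose, better division without sorting points to antibody or sorting damage, and heavy death by 24 hours suggests stress.

If yields stay low, try IL-15 precomplexed with IL-15Rα-Fc to mimic trans-presentation. Anti-CD3/CD28 plus IL-2 gives far more cells, but makes them effectors.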